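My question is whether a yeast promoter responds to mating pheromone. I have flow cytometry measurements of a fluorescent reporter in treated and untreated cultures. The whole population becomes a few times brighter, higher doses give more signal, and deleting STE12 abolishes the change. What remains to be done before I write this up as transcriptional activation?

You still need to show that the rise is specific to your promoter. Pheromone can increase reporter per cell three- to fourfold in sensitized strains even with constitutive promoters. This also follows dose, requires Ste12, and persists in far1Δ cells.

Run matched PGK1 and TDH3 promoter reporters and a reporter-free strain under every condition. Calculate N = (fluorescence − treatment-matched autofluorescence)/side scatter, using linear values, then N(treated)/N(untreated). Verify that both constitutive controls come out near one. Only a ratio clearly above theirs suggests activation, which you should confirm at the mRNA level.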